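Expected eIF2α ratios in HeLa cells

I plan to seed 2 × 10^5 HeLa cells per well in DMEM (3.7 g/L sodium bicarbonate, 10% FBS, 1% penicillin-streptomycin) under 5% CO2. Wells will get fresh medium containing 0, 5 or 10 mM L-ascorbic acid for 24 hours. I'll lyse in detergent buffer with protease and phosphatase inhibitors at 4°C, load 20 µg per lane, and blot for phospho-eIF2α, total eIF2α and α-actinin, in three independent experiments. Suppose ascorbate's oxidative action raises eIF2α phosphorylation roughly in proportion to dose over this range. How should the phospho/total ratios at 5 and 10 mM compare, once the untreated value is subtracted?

Besides generating peroxide in the medium, L-ascorbic acid releases about one proton per molecule, and acid stress can itself raise eIF2α phosphorylation. If the higher dose overwhelmed the buffer, it could give a disproportionate signal. Your DMEM contains 44 mM bicarbonate, however, so the two doses leave about 39 and 34 mM. Under 5% CO2, I estimate that the pH would settle at roughly 7.65 untreated, 7.6 at 5 mM and 7.55 at 10 mM, nowhere near acid stress. It will dip further on mixing until the liberated CO2 escapes, but that should contribute little at 24 hours.

The other concern is that peroxide can kill cells as well as stress them. Millimolar ascorbate can be toxic to HeLa, depending on cell density, medium volume and whether your DMEM contains pyruvate, which scavenges peroxide. Moderate cell loss is handled by loading equal protein and dividing by total eIF2α. To distort the comparison substantially, loss at 10 mM would have to be extensive enough to leave unrepresentative survivors or degraded protein. You would see that as heavy detachment and poor protein yield, and I wouldn't assume it over a range where the response is still proportional.

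On your supposition, the baseline-subtracted ratio at 10 mM should be about twice that at 5 mM. For example, if untreated cells give 1.0 and 5 mM gives 1.6, then 10 mM should give about 2.2, making the increases 0.6 and 1.2. The unsubtracted ratios will differ by less than twofold.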